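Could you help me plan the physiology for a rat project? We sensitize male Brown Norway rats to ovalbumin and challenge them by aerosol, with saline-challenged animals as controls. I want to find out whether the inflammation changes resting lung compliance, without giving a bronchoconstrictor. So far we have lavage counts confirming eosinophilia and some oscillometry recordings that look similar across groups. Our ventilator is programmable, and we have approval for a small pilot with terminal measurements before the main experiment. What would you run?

Build the pilot around a full-range pressure–volume loop from degassed lungs. In mice exposed to house dust mite, this reveals a compliance loss of about a third, while oscillometry and partial loops show only a few percent. Your recordings therefore leave a large deficit possible. That evidence comes from female BALB/c mice in a single laboratory, so compare all three maneuvers in your rats.

1. Schedule measurements one to three days after the last challenge, as the effect may fade.
2. Test the circuit for leaks. Confirm that the piston capacity suits rats, along with the times and pressures below, which are mouse conventions.
3. Induce deep anesthesia and record oscillometry and a 3–40 cmH₂O loop now, because the next step ends the animal's life.
4. Switch to pure oxygen for approximately five minutes, then shut the airway for a similar period. Verify that degassing is complete. This is the essential step, probably because all lungs then begin equally empty. High pressure cannot substitute for it.
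5. Deliver air on a slow ramp to 40 cmH₂O. The amount delivered is total lung capacity (TLC).
6. Withdraw air to −10 cmH₂O. What stays behind is residual volume, and subtracting it from TLC gives vital capacity.
7. Obtain your primary outcome, C = ΔV/ΔP, from the straight portion of the deflation curve, near 3–7 cmH₂O. Keep one window for all rats.
8. Express the deflation volume at 10 cmH₂O as a percentage of TLC, and see whether C declines as eosinophil counts climb.
9. Size the main experiment at about 16(SD/Δ)² rats per group, taking the standard deviation SD and group difference Δ from the pilot.

State the maneuver beside every compliance value you publish. A reduced C could come from fluid-filled airspaces, so it does not demonstrate stiffer tissue, and it does not measure airway hyperresponsiveness.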